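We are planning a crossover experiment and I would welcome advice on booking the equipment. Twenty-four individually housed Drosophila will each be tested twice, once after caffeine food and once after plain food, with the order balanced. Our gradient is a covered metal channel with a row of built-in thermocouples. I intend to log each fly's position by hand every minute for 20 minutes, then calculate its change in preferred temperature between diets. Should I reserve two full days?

Reserve two hours on each test day, plus setup time. Once a solitary fly has had about three minutes, it has usually settled, and your remaining seventeen entries would mostly repeat the same information.

They would also stretch each session to about nine hours. Temperature preference moves upward as the light period passes, so a fly tested in the morning on one diet and late afternoon on the other would show a change even if caffeine did nothing.

1. Validate your channel, since the short timing is not widely tested. Compare 3, 10 and 20 minutes with about a dozen spare flies each, including caffeine-fed ones. Go longer only if the drift could affect your conclusion.
2. Stabilize the gradient at 18–30°C, admit one fly and leave it undisturbed for three minutes.
3. Record the temperature at its position once, interpolating between neighboring thermocouples. Retrieve it and recheck the gradient.
4. Allow five minutes per fly including handling, which fits all 24 into two mid-afternoon hours. Interleave the diets, match the time since feeding ended and give each fly the same slot on both days.

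Then subtract each fly's plain-food reading from its caffeine reading.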